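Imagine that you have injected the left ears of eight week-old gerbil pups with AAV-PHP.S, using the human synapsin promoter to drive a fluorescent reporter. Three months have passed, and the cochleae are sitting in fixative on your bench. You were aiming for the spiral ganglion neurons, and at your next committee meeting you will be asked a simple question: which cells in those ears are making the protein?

You might answer, "Neurons, given the promoter." Expect most inner hair cells to glow as well. You could easily miss them in thin mid-modiolar sections, which catch only a few per turn. So decalcify and cut 220 µm slices perpendicular to the modiolus. Now you can see a row of hair cells together with its neurons. Stain for the reporter, calretinin and parvalbumin, clear, and take confocal stacks. Count positive and total cells in both populations, comparing densities with untreated animals. Other vectors may behave differently, so check each one.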